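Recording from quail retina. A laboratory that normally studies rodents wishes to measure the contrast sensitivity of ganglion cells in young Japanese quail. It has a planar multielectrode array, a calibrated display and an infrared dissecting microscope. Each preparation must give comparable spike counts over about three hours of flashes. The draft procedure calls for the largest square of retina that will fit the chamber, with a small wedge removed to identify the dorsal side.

The important detail is that a square with a wedge missing is being cut from a bird. In avian retina, slight injury can launch spreading depression, a wave of depolarisation that covers a few millimetres each minute. Corners are common starting points, even in raised magnesium, so one bad edge can depress responses on every electrode and mimic poor contrast sensitivity. The aim should be a rounded piece of tissue that has never folded, even at the cost of electrode coverage.

Dissect under infrared illumination in oxygenated, high-magnesium Ringer solution.

1. Open the eye with minimal cutting, divide it dorsoventrally and clear the vitreous.
2. Take a full-thickness slab about 4 mm wide from the central dorsal region, away from the pecten, optic disc and area centralis. Record its orientation in a drawing.
3. Place it ganglion-cell-side down on filter paper and blot the paper briefly from below. Note any folds as it flattens.
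4. Peel away the sclera, choroid and pigment epithelium, then submerge the paper and release the retina.
5. Cut a piece 2–3 mm across from the unfolded area, or less if that area is small. **Round every corner before moving it, and cut no wedge or slit.**
6. Transfer it on a spoon, steadying the margin with forceps. In the chamber, remove the gripped tissue with a curved cut.
7. Brush it into place with the ganglion cells facing the electrodes. Wick off the fluid, and add Ringer from above as soon as the tissue meets air.
8. Allow about 30 minutes for attachment, and perfuse with normal-magnesium Ringer at 37 °C.

These recommendations come from experience with young chicks. They plausibly apply to quail, but the benefit of shape alone has not been measured. Check early preparations for an advancing milky front and for stable responses to repeated flashes. If a front appears, inspect its origin for a corner, crease or grip mark and correct that next time.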